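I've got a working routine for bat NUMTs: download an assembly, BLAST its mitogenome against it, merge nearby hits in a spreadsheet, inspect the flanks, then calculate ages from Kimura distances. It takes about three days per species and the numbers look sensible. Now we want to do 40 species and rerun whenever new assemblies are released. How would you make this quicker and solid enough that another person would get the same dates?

I'd turn your routine into a Snakemake workflow, driven by a table of versioned assembly and mitogenome accessions, with the code in Git and the software in a container. Allow a week or two to build it, after which new assemblies just need a new row.

- Fetch genomes with NCBI Datasets and set aside mitochondrial contigs.
- Search with a doubled mitogenome to catch hits across the origin, using `-task blastn -evalue 1e-5`, then collapse duplicate hits.
- Replace the spreadsheet with a merging rule, such as joining collinear hits within 2 kb, and check how counts change at 500 bp and 10 kb.
- Extract 1 kb flanks and flag gaps, contig ends and duplicated flanks. Inspect only flagged loci, recording decisions in a file the workflow reads.
- Match loci by their flanks across independent assemblies and compare identity to the same mitogenome. Assembly or polishing may occasionally overwrite a NUMT with mitochondrial sequence, making it look too young. Check copies several points above their orthologues against flank-anchored long reads before dating, and mark uncorroborated ages as unverified.
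- Align with MAFFT, exclude the control region, and date only loci above about 300 bp, with bootstrap intervals.

The dates will depend most on your rate assumption, so put the model, rates and their sources in the configuration file. Mitochondrial DNA evolves much faster than the inserted copy, so dividing by twice a single rate misleads, and Kimura distances underestimate old divergences. With 40 species, you can also bracket ages by shared insertions on a dated bat tree, which is better for old loci.

Before scaling up, reproduce two species you did by hand, then have a colleague rerun one from a fresh clone.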